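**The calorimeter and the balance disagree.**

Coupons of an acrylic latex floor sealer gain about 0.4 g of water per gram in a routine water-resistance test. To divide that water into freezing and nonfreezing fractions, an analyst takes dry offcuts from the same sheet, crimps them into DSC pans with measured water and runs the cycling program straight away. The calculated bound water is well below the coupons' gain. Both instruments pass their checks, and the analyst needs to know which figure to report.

**Check first:** Compare how long each specimen was wet. The offcuts had only the run itself to absorb water, and whatever stayed outside them counted as free. Expect such loading to lose up to about half the bound water, along with its freezing peak.

**Correction:**

1. Give weighed offcuts seven days in a generous volume of deionized water. Match the coupons' thickness and annealing, and weigh both daily. If mass is still climbing, label results with the immersion time.
2. Seal the offcuts wet, taking their mass gain as total water, W.
3. Condition with a heat–cool–heat sequence from −60 to 60 °C at 5 °C/min, then measure during cooling.
4. Divide the peak heats by your declared crystallization enthalpy to obtain free water, F, near −20 °C and freezing bound water, B, near −45 °C.
5. Report W − F as bound and W − F − B as nonfreezing, each per gram of dry film.

**Verification:** Bound water should now roughly follow uptake at the same immersion time. A long, hot hold is an untested substitute, so validate it against week-soaked pieces.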